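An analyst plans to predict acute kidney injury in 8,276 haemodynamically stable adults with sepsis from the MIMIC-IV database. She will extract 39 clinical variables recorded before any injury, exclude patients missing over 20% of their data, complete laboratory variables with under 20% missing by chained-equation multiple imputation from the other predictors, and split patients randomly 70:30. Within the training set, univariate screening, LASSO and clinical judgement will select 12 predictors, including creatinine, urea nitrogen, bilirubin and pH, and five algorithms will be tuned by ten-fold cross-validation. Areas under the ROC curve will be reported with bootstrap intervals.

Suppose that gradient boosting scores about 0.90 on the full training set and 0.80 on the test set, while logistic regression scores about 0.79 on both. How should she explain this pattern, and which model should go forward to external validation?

A score on the full training set measures performance on patients the model has already seen. Boosted trees can fit noise in those patients, even after cross-validated tuning. Logistic regression with 12 predictors and about 5,800 patients has little room to do so, which explains its stable score.

Imputation could distort performance, particularly because it precedes the split. However, it excludes the outcome, fills a limited share of values and supplies both models with the same data. Any leakage should be slight and could not plausibly explain a 0.10 drop in only one model.

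The remaining risk is overreading 0.80 against 0.79. With about 2,500 test patients and a common outcome, each area has a 95% interval of roughly plus or minus 0.02. A paired bootstrap would estimate the difference more tightly, but even a real gain of 0.01 would have little practical value.

She should describe the 0.90 as optimism from overfitting and report similar discrimination on unseen patients. Logistic regression should go forward, provided its calibration is satisfactory, because it performs about as well and is easier to inspect, implement and recalibrate. Boosting's 0.80 remains a valid estimate, so it can accompany it as a secondary comparator.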